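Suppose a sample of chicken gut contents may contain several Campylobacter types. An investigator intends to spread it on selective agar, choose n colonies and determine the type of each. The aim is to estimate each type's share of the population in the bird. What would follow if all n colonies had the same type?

Let a type have frequency p in the sample. If each colony is an independent random draw from that population, one pick misses the type with probability 1 − p, and all n miss it with probability (1 − p)^n. For p = 0.2 and n = 30, that is about 0.1%.

Real picks often miss abundant types, and the only type picked can account for just a fifth of reads from the sample itself. The assumption of random draws therefore fails. The plate carries types that the picks miss, with some types perhaps growing more efficiently than others.

Two stages, growth and picking, separate sample from result, so measure before each. Deep-sequence the porA short variable region from sample DNA to estimate p. Then plate another portion, take the picks, and harvest and sequence all the growth to establish what grew. Compare the three on about five samples, rejecting picks as a measure of composition if misses exceed the formula's prediction.

Report the identical picks as one type detected among n colonies, and take the shares from direct reads.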